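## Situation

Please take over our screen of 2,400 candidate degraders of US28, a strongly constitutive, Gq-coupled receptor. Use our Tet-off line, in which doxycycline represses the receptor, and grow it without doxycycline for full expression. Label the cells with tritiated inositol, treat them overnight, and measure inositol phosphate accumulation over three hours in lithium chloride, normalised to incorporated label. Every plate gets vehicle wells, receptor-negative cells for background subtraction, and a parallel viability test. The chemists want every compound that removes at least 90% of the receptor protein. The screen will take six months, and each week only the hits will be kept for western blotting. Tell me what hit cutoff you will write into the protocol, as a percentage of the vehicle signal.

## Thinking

The tempting number is 10% of vehicle, but that assumes signal falls in proportion to receptor protein. I should follow a well through the assay before believing it.

Without doxycycline, the cells carry as much of this strongly active receptor as the line can make. Overnight, a good degrader removes nine tenths. The remaining tenth then drives Gq and phospholipase C for three hours while lithium traps the product. If full expression already saturates that machinery, or draws down the labelled lipid faster than it is replaced, the remaining tenth could give half the vehicle signal, or nearly all of it. I do not know that this line has such a reserve, but overexpression and an amplified, accumulating readout make it quite likely.

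Would the controls reveal it? Receptor-negative cells and vehicle wells fix the ends of the curve and say nothing about its shape. Normalising to incorporated label corrects for uptake and cell number, but not saturation. Toxic compounds could mimic degraders, though the viability test covers that. Inverse agonists and pathway inhibitors will also score, but the western will reject them, so they cost only blots. A true degrader that leaves 60% of the signal is different, because it is discarded that week and nobody ever learns of the mistake. Simply picking a generous 50% would still be guessing.

The line itself lets me measure what I need. I can titrate doxycycline, let receptor levels settle, and run the exact assay beside a quantitative western, with diluted full-expression lysate to locate the 10% level. That gives me the signal expected from a just-qualifying compound, for a couple of weeks' work against six months. If that signal overlaps vehicle, no cutoff can work at full expression, and I will need to screen at a doxycycline dose where a tenfold loss is clearly resolved.

So I will write no percentage yet. The protocol will define the cutoff as the signal measured at 10% remaining receptor, plus about three standard deviations, and screening starts once that calibration is done.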